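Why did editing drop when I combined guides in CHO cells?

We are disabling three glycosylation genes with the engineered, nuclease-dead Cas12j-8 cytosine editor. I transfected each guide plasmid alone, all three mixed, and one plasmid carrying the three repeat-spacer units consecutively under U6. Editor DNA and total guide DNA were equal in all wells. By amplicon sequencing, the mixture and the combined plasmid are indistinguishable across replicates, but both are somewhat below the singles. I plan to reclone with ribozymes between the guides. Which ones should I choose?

A pattern like this tends to arise when three guides share a fixed amount of DNA and a fixed supply of editor, whereas a guide tested alone has both to itself. Your mixture has no multi-guide transcript to separate, yet it shows the same drop. That points to dose or competition, which ribozymes would not address.

For each target cytosine, calculate array editing divided by mixture editing, then mixture editing divided by single-guide editing. The first ratio estimates the cost of linking the guides, and the second estimates the cost of sharing resources. Your first ratio is about one, so keep the bare array. Next, vary editor and guide DNA separately to see which is limiting.

Blaming guide release is understandable, since purified Cas12j relies on RuvC to process its array and yours has that site disabled. However, these editors can work efficiently from plain arrays in HEK293T cells without added processing elements. Little is established for hamster cells, which makes your mixture control the best evidence you have. When writing up, avoid claiming that the dead protein processes RNA, because editing does not reveal how the guides become usable.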